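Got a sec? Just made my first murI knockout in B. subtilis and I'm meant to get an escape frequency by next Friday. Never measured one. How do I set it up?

Plate a known number of washed cells without D-glutamate, and divide the colonies you get by the viable count on supplemented plates.

First, streak the knockout with and without D-glutamate on your assay medium. B. subtilis has two glutamate racemases, RacE (MurI) and YrpC, and YrpC can cover for a racE deletion on minimal medium, so I'd use LB. General growth without supplement means you don't yet have a tight auxotroph to measure.

1. Pour about 50 plain LB plates and 25 with D-glutamate. Around 2 mM, from a neutralised, filter-sterilised stock, is a reasonable start.
2. Grow four to six 10 mL supplemented cultures from separate colonies at 37°C to late exponential phase, which keeps spores out of the assay.
3. Wash twice in plain LB at room temperature and resuspend in 1 mL. Work promptly, because Bacillus lyses readily when chilled or left unaerated.
4. Make tenfold dilutions and spread 100 µL of the 10^-5, 10^-6 and 10^-7 dilutions on supplemented plates for the viable count.
5. Spread 100 µL of undiluted suspension on each of five plain plates, plus one plate each at 10^-1 and 10^-2 in case escape is common. Spike one extra undiluted plate with about 100 wild-type cells to check that rare growers can appear.
6. Incubate bagged at 37°C and count daily for three days, or longer if time allows. Restreak around ten colonies on plain LB to confirm escape, and check the deletion by PCR. A haze that won't restreak is just carryover.

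For example, 20 confirmed colonies from 10^9 viable cells is 2 × 10^-8. If you see none, report less than three divided by the cells plated, the 95% upper limit. Give each culture's value and the median, along with the medium and incubation time, as one early mutant can inflate a mean.

LB may miss escapees with weak walls, though whether that matters for your mutant is uncertain. If the number will support a containment claim, also plate the same suspensions on osmoprotective agar (brain-heart infusion with 100 g/L sucrose and 5 mM magnesium sulfate), with and without D-glutamate. Restreak those escapees on the agar they came from, and base the claim on the higher frequency.

Plate by Monday to leave time for restreaks, and freeze your knockout now, before it picks up suppressors.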